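Seeing pancreatic slices respond better to glucose after a day in culture, one might decide that culture improves on nature. More probably, they are recovering from being cut, and their first insulin reading was depressed. Any living sample tested just after rough preparation may be reporting on that preparation.

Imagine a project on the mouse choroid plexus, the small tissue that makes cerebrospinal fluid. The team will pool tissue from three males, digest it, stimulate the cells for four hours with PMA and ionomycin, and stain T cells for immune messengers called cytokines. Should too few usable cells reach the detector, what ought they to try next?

Once again, tissue is taken apart and promptly made to perform, when its cells may be least resilient. Enzymes replace the knife, and stimulants replace glucose. If that combination kills cells, the team could blame a sparse tissue and use more mice needlessly.

Slices are given a rest, but a nearer tissue suggests a different remedy. For mouse dura, the brain's tough wrapping, stimulating first and digesting second is reported to preserve viability substantially better. The evidence is slim and may not transfer. The team should therefore stimulate some tissue whole for four hours, with brefeldin A to trap cytokines, and then digest it. Matched samples should follow the original order, with live T cell counts and cytokine signal deciding between them.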